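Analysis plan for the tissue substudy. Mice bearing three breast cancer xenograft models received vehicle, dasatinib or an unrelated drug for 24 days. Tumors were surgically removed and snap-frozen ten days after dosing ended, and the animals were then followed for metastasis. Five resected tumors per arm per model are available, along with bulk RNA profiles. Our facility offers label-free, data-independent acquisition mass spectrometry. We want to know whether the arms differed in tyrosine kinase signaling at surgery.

We expect reduced phosphorylation of Src family kinases and their substrates in the dasatinib arm. The plasma half-life would suggest full recovery by surgery, but suppression can outlast weeks of dosing by one to three weeks. We will therefore profile the resected tissue before requesting more animals. We will proceed whatever the RNA profiles show, since this footprint can exist without a shared transcriptional response.

1. We will tabulate tumor size and time since dosing, and verify immediate freezing, because ischemia alters phosphotyrosine.

2. Peptides will be enriched with phosphotyrosine antibodies and then by metal affinity. Each sample's loading will be corrected using the median peptide intensity of its immunoprecipitation supernatant. Centering on the phosphopeptides could remove a real, widespread decrease. Because samples are handled separately, preparation and run order will be randomized.

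3. Each site will be expressed as log2(treated intensity / mean vehicle intensity) within its own model, as baselines vary widely. We will test across models, apply Benjamini–Hochberg correction and confirm the direction in each.

4. We will look for a joint decline in Src family kinases, tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, and run kinase enrichment on the decreased phosphoproteins.

5. Specificity will be supported if DDR1 and ephrin receptors also decline and the unrelated drug gives a different pattern. Tumor size, protein abundance and immune content will be examined as competing explanations.

Suppression will not be reported as growth dependence, because regrowing tumors can show it too. Dependence will be explored through kinase enrichment on sites more than 1.5-fold above the cohort mean in each model's vehicle tumors, an unvalidated indicator.

Evidence for persistence is narrow, so effect sizes will come from our own samples. Separating retained drug from lasting tissue change would require tumor drug measurements and timed collections.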